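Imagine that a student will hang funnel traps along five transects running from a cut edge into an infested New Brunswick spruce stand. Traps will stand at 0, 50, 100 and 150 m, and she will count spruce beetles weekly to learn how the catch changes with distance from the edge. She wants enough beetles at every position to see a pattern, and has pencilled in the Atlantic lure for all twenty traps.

**1. Choose the bait before laying out the transects. What should she use?**

Every trap should carry racemic MCOL and racemic seudenol, each emitting 2 to 4 mg daily at 25°C, with spruce terpenes emitting 120 to 130 mg daily at 25°C and no frontalin. In infested stands in this province, that combination catches several times as many spruce beetles as the Atlantic lure. Her pencilled choice would give needlessly small counts.

**2. What else will change in the cups?**

She should expect fewer than a fifth as many *Thanasimus dubius*, a predator she is not studying. She must still separate out eastern larch beetles, which come to both baits.

**3. Would large catches show that the blend matches the local pheromone and can be used anywhere?**

No. A match to eastern beetles and a generally stronger attraction are both possible, and her counts cannot distinguish them. In another region she would compare lures locally before changing. On these transects, she should use MCOL, seudenol and terpenes at every position.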